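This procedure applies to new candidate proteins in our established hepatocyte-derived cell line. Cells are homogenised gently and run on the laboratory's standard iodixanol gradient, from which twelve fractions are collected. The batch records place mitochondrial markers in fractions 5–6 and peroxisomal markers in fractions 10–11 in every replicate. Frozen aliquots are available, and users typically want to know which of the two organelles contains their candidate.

1. Read the marker records first, because iodixanol performance varies between laboratories. The two organelles can run close together on 8–18% gradients of human cell lysate, yet separate well on denser gradients of prepelleted mouse liver.
2. Keep the standard gradient, since our markers occupy distinct fractions. Only coinciding profiles would justify trying a fine series of pelleting spins after gentle lysis. That can resolve the pair, probably by size, but is weaker for peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion.
3. Blot all twelve thawed fractions for the candidate and both organelles' markers. This confirms that the separation holds in your batch. Include ER and lysosomal markers, since other compartments may band nearby.
4. Express each band as a share of that protein's summed signal, so that abundance does not affect the comparison.
5. Assign the candidate to the organelle whose whole profile it follows across replicates. Leave it unassigned if it matches neither, because many proteins have no clear single location.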